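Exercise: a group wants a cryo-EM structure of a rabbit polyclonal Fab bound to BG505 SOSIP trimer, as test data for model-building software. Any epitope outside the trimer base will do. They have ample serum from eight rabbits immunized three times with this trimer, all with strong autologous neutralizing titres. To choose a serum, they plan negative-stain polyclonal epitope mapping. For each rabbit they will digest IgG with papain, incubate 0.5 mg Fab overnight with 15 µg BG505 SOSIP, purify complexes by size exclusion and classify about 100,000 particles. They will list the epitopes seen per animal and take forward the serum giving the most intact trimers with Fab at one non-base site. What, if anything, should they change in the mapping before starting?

The group needs one well-behaved complex with Fab somewhere outside the base, and does not need a complete account of each rabbit's response. Strong autologous neutralization in all eight animals suggests that suitable antibodies are present, since antibodies to the soluble trimer's exposed base generally do not neutralize.

Half a milligram of Fab is about ten nanomoles, against roughly 0.2 nanomoles of protomer. If a few percent is specific, there is about enough to occupy the dominant sites. Much less would leave many trimers bare, while much more would reveal rare specificities and crowd the particles. The planned amount favours abundant, tight binders, which suits the purpose. Likewise, 100,000 particles may miss rare classes but should readily show a useful one.

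The overnight incubation could cut both ways. A short exposure would underload slowly binding Fabs, whereas a long one gives destabilizing antibodies time to pull trimers into protomers. Those fragments could be lost during size exclusion or classification, and their epitopes would go unlisted. That would matter for a survey of the immune response. Here, a serum that destroys trimers ought to rank poorly, and a complex that survives overnight is just what the cryo-EM preparation needs. Shortening the incubation or crosslinking the trimer would solve a problem outside their aim.

Base-directed Fabs will probably be common, but they should not usually block sites higher up. Weak binders may dissociate on the column, but would make poor structural candidates anyway. Papain digestion is routine for rabbit IgG. Several clones sharing an epitope could blur side-chain density, although that is inherent to polyclonal material and no adjustment to negative staining would resolve it.

I would run the mapping unchanged and take forward the serum chosen by their stated criterion. My one precaution is to keep the same Fab-to-trimer ratio and incubation when scaling up, so that the screen predicts the final sample. I am quite confident that at least one of the eight rabbits will provide a suitable complex.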